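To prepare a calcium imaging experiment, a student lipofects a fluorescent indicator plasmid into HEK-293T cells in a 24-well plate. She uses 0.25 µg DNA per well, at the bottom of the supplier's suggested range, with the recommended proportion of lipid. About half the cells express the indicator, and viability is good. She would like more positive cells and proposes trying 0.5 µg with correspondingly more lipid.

The choice follows from how a cell becomes positive.

1. Plasmid must reach the nucleus. Call that probability U(d) at dose d. It generally rises toward saturation.
2. The cell must then express it detectably, with conditional probability E(d). The positive fraction is P(d) = U(d) × E(d).
3. In strongly DNA-sensing cells such as PC-3, antiviral defenses probably make E fall as d rises. Once U levels off, extra DNA lowers P. This proposed mechanism motivates cutting DNA about tenfold at fixed lipid, without carrier.
4. Her cells are HEK-293T, which barely express cGAS, STING or IFI16. That reason for a falling E is absent, so P should broadly follow delivery until saturation or toxicity intervenes.

Her ordinary optimization is therefore appropriate. She should compare 0.25 and 0.5 µg in triplicate at the supplier's lipid-to-DNA ratio, measure positive fraction and viability at 24 and 48 hours, and adopt the higher dose if it supplies more healthy expressing cells.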